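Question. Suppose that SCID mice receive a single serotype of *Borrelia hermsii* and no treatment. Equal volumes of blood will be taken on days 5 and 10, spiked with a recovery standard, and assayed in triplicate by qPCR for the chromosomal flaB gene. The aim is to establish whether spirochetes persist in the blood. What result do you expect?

Model answer. Poor DNA recovery could mimic clearance, but the spiked standard would expose it.

The design follows a clone for long enough that spontaneous changes could accumulate, as they can without any selection. Indeed, day-10 populations from SCID mice should be expected to contain switched serotypes beside the founder. This misleads whenever a measurement depends on which type is present, as with serotype-specific antigen.

This measurement has no such dependence. Switching alters a plasmid-borne vmp expression locus and leaves flaB untouched, so founder and variant are counted alike, and either one answers the question.

Expect clearly positive samples on both days, because the mice lack the antibodies that clear spirochetes from blood. Keep the schedule and read sustained high counts as persistence, with no serotyping needed.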